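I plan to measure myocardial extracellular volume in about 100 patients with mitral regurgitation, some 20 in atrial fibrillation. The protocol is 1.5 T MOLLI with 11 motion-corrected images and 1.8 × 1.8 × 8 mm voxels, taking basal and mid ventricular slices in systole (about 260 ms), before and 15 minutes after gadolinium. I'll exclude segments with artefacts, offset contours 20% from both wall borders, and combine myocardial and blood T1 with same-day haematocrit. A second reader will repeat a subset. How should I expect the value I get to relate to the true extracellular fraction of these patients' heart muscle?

Gadolinium distributes through the extracellular space, and by 15 minutes blood and myocardium are close to equilibrium. The ratio of their changes in 1/T1, multiplied by one minus haematocrit, therefore estimates the fraction you want. Same-day haematocrit removes an important source of error, and MOLLI's tendency to underestimate T1 partly cancels in the ratio.

The choice I would think about is systole, since contraction could change motion and the amount of blood signal in each voxel. To matter, it would have to shift the result by several percentage points, the scale of substantial diffuse fibrosis. At about 260 ms, however, the heart is near its relatively still end-systolic phase, and the wall is thick. A wall of roughly 12 to 14 mm leaves 7 to 8 mm after your offsets, or about four pixels clear of the borders. That reduces contamination by cavity blood, which would otherwise inflate the value. Systolic timing also varies less than diastolic timing when cycle length changes, which helps in your patients with atrial fibrillation. Contraction does squeeze a little blood from the intramyocardial vessels, but I would expect this to lower the result by roughly one percentage point at most, and both acquisitions use the same phase. There is no reason to change it.

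What you measure includes capillary plasma as well as interstitium, so it will be larger than a histological collagen fraction. It also describes the sampled midwall of the basal and mid ventricle.

You should expect a good estimate of the true extracellular fraction of that muscle, probably in the mid-20s to low 30s in percentage terms. As a rough guide, individual values should lie within two or three percentage points of the truth, with somewhat more scatter in atrial fibrillation and no important bias from imaging in systole.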